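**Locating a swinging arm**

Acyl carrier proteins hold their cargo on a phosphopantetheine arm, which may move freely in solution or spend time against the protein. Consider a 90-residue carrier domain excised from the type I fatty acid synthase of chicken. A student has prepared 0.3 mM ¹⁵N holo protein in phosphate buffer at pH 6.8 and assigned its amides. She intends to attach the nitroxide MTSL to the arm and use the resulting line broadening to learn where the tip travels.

A paramagnetic relaxation enhancement is a difference between two measurements, and it is meaningful only if the protein samples the same conformations in both. The best starting reference is therefore the MTSL sample reduced with ascorbate, which adds one hydrogen atom to the label.

A parallel sample made with the acetylated analogue ATSL is less safe. Even this modest change of cargo can slow the arm and divide the protein between two persistent states. Mass spectrometry sees one species, while NMR sees pairs of peaks, including at the most strongly enhanced amides. Taking one member of a pair as the reference raises the intensity ratio about twofold and lengthens the apparent distance. Surface docking is the probable cause, but neither the mechanism nor its generality is established.

Begin by recording the holo HSQC. Incubate reductant-free protein with a tenfold excess of MTSL for 16 hours at 20 °C, purify it by size exclusion and check its mass. Acquire every paramagnetic dataset, sampling amide proton decay near 0, 8, 16 and 24 ms and adapting the delays as necessary.

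Next, introduce a fivefold excess of ascorbic acid from a 200 mM stock and leave the sample for two hours at 25 °C. DTT and TCEP are unsuitable because they break the linking disulfide. Recheck the pH, and repeat the acquisition when the returning signals have levelled off.

Validate the reference by counting its peaks against holo and evaluating Δδ = √(0.5ΔδH² + 0.1ΔδN²). Shifts should be small, and doubling is grounds for rejection. Backbone shifts reveal little about arm mobility, so suspected docking calls for comparing ¹⁵N relaxation of the two arm amides with holo. Co-expression with a phosphopantetheinyl transferase allows them to be labelled.

Finally, obtain Γ₂ = R₂(paramagnetic) − R₂(reduced). Complete bleaching shows only transient approach within roughly 10 Å, and even a free arm can strongly broaden amides within about 12 Å of its serine.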